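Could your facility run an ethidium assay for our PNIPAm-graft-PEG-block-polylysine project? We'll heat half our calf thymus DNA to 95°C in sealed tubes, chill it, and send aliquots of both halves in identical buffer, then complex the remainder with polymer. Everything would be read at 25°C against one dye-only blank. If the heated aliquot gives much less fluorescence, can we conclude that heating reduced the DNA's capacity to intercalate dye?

Fluorescence does depend on temperature, but reading everything at 25°C takes care of that. You are also interpreting a dimmer signal after a treatment, which is risky if the treatment leaves something in the well that acts on the dye. Your copolymer can do this, quenching ethidium by roughly a quarter even without DNA. That makes exclusion look too complete unless blanks contain matching polymer.

These aliquots, though, are taken before any polymer is added. Heating sealed tubes introduces nothing, so both samples have the background that the blank measures. We'll subtract the one dye-only reading from each and express heated DNA relative to unheated DNA. A clear fall would support your conclusion, as expected when strands separate and base pairing is lost.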